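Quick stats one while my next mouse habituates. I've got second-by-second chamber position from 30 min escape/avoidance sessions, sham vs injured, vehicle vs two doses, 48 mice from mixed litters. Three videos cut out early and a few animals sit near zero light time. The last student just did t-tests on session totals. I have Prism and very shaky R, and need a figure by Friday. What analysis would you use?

I'd use Prism's mixed-effects model on percent time in the light, in six 5 minute bins. Make a Grouped table with bins as rows, your six groups as columns and mice as subcolumns. Set time as repeated and use the Geisser-Greenhouse correction.

Leave incomplete bins blank for the three short videos, which the model handles provided the failures were technical. Keep the mice near zero unless tracking failed or they meet an existing exclusion rule, and check crossings for sedation.

If you used both sexes, check that injured vehicle mice shift toward the light in each before pooling, since females may not even when totals match. If one doesn't, analyse them separately and call that sex's drug result inconclusive.

For the drug question, choose one summary before comparing groups, such as last bin minus first, which allows for starting preference. Run an injury by treatment two-way ANOVA, with three Sidak-corrected comparisons: injured vehicle against sham vehicle and against each injured dose group. Report any mice missing the last bin. If residuals look badly skewed, check that the conclusions survive rank-based comparisons.

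Mixed litters are fine if spread across groups. If they cluster by treatment, or zeros dominate, get help with a model in R that handles those.

For Friday, plot sham and injured time courses side by side with 95% confidence intervals, plus the summary with one dot per mouse.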